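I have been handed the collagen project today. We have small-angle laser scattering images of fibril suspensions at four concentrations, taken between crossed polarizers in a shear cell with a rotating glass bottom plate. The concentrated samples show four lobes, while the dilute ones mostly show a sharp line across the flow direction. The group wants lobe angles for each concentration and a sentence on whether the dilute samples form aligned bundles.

I could call that line bundles, but the plates or optics can draw the same line, even between crossed polarizers. It would exaggerate alignment and could bury weak lobes. The evidence for this artifact is only qualitative, and I don't know how common it is, so I need to test our cell.

The essential job is to image the cell without a sample at several rotations of the bottom plate, and preferably the top one, matching the original beam position, polarizers, exposure and gain. Each rotation puts different glass in the beam, so one clean image settles little. Nor would onset at high strain settle it, since plate travel and birefringence also change with strain.

If the blanks show the line, I will clean the optics or find a clear plate position and remeasure. I will mask whatever remains, taking sector widths from the blanks and holding them fixed across all four concentrations. Masked pixels count as missing. Subtracting one blank would be unreliable for a feature that changes with plate angle.

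Next I will plot intensity against azimuth in one fixed band of q = (4π/λ)sin(θ/2), where λ is the laser wavelength and θ = arctan(r/L), with r the distance from the beam center and L the distance from sample to screen. The band must clear the beam stop and resolve the lobes.

I will quote angles only where all four peaks are reproducibly identifiable, opposite peaks lie about 180° apart, and modest changes in mask width leave them stable. Obscured lobes go down as unresolved. The caption will identify the artifacts, the control and the masked sectors, or call the line's origin undetermined if I cannot get blanks.

If the line is absent from all blanks, survives cleaning and reloading, and tracks deformation reproducibly, it stays unmasked as micron-scale structure. Claiming that the fibrils themselves align would still need birefringence or X-ray scattering.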